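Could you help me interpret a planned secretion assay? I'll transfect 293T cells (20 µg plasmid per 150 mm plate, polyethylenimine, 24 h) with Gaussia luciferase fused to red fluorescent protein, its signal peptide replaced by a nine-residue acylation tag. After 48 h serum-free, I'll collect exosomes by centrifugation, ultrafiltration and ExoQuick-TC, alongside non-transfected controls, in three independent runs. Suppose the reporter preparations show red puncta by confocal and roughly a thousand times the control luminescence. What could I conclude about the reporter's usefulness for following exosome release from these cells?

My first question is whether the label distorts the vesicles. A 100 nm vesicle has about 30,000 nm² of membrane, and each reporter might cover roughly 20 nm². Substantial crowding would need several hundred copies, whereas tens, a plausible rough loading, would cover a few percent. A small lipid anchor also supplies no budding scaffold, so I wouldn't expect a size shift large enough to spoil tracking.

Next I wonder whether the light could come from free enzyme. Ultrafiltration can retain a fusion of roughly 45 kDa, and ExoQuick carries down some protein. However, removing the signal peptide closes the normal secretion route, and acylation should keep most reporter on membranes. Cytosolic folding handicaps this disulfide-rich luciferase, but the supposed signal shows that enough is active. Soluble enzyme would also not explain red puncta. The thousandfold ratio says little about purity, though, because the control contains no luciferase.

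That leaves me asking which membranes I am collecting. Roughly 20 million cells releasing ten to a hundred vesicles each per hour would yield 10¹⁰ to 10¹¹ in 48 hours. If 5% died after transfection and starvation, those million cells would hold a comparable amount of membrane. Most should leave as large debris in the clearing spins, but small fragments and vesicles budded from the plasma membrane will accompany exosomes. Confocal resolution, roughly 200 nm, cannot separate them. This limits what I call the particles, and would matter most when comparing treatments that alter viability.

I would conclude that the reporter is released in a particle-associated, active form and is a useful, sensitive label for following small extracellular vesicles from these cells. The result would not establish an exclusively endosomal origin or an absolute release rate. For quantitative use, I would check that luminescence dilutes linearly and co-elutes with CD63 or CD81 on size exclusion, then normalise to cellular reporter at comparable viability.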